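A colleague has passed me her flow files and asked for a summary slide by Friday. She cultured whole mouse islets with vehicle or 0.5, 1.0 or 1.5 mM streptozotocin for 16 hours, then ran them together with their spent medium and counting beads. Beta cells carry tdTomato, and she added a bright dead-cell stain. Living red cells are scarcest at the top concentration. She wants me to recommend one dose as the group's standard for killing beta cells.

A quick ranking by beta-cell loss would pick 1.5 mM and could hand everyone a protocol that destroys the entire islet. The GLUT2 uptake argument makes the other cells sound safe, yet at that concentration I should expect nearly all of them to die too. The selective window is more likely near 1 mM, though the evidence is slim enough that her files must settle it.

I need two survival curves. After removing debris and beads, I'll sort events into viable red, viable non-red and dead. Dead non-red events could be former beta cells that lost tdTomato, so the dead stay in one bin. I'll divide each viable count by the sum of all three bins, then divide that fraction by its vehicle value. Gating on live cells first would hide any killing that hit both types equally. Her beads will tell me whether recovery was similar enough to trust the ratios.

I'll recommend the dose where the beta curve drops and the non-beta curve holds near one. If they always fall together, I'll ask for lower doses.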